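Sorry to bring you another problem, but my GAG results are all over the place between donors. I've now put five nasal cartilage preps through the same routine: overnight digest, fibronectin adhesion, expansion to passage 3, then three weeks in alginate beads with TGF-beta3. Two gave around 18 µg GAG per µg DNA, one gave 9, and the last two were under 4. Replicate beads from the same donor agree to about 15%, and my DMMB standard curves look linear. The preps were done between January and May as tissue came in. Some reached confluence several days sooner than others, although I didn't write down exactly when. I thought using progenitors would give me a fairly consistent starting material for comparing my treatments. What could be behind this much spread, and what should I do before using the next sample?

My best bet is real donor variation, amplified by differences in expansion. Spreads this large are common in primary human cartilage cells, and fibronectin selection doesn't remove them. About half of fresh septal cells can stick, so your progenitors may be much like unsorted chondrocytes. Your replicates and standards argue against assay noise.

Passage 3 can hide very different numbers of doublings, and cells that have divided more or sat confluent often make less matrix. Next I'd suspect leftover perichondrium, whose fibroblasts also stick to fibronectin, then drift between January and May in serum, TGF-beta3 or alginate.

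First, plot GAG and DNA per bead separately against prep date, donor age and reagent lots. A trend with date suggests reagents or technique. Reassay stored digests on one plate, using DMMB at pH 1.5 and alginate in the blanks and standards, because alginate binds the dye even when curves look linear.

If you have frozen cells, run a high and a low donor side by side with identical reagents. A persistent gap lies in the cells or their history, while a vanishing one implicates the runs.

Before the next sample, reserve one serum lot and make single-use TGF-beta3 aliquots. Strip perichondrium thoroughly, seed at 5,000 cells/cm², passage at 80% confluence and log dates and doublings. Labs differ on whether selection helps, so count what attaches and compare GAG with unsorted and unattached cells at the same passage. Bank early and screen each donor in pellets. Then test every treatment within each donor against its own control, so the spread needn't spoil your comparisons.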